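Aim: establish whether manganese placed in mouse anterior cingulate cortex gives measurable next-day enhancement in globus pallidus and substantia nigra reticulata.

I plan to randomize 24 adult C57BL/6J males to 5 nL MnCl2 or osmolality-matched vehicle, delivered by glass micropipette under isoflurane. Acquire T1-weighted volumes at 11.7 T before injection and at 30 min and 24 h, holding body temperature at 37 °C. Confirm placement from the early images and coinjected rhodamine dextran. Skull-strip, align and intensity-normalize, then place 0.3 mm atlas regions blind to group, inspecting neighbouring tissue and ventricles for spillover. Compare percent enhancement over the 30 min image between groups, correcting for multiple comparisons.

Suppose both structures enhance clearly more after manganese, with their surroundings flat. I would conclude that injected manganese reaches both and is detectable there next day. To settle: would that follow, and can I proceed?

Once manganese leaves the pipette, some diffuses locally and some enters neurons through calcium-permeable channels, then travels along axons and can cross synapses. At a rough transport speed of a few millimetres per hour, a day is enough to reach pallidum and nigra, including through a striatal relay. Brain clearance takes days, so I expect the ion to remain when the final scan is taken.

My first concern is whether the 30 min image is already enhanced at the targets. Most manganese should still be near the injection then, and any early arrival would shrink the later percentage increase. It would not create a positive result, and the preinjection scan lets you see it. Isoflurane could reduce initial uptake, but the mice spend most of the interval awake, and both groups receive it. Local toxicity depends on the unstated concentration, yet damaged neurons would mainly weaken delivery.

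Could the ion escape into cerebrospinal fluid or blood? A 5 nL injection makes substantial leakage unlikely, and placement and ventricles are being checked. More troublesome is that cortical fibres run through the internal capsule and cerebral peduncle, right beside these targets, so bright tracts could contaminate a 0.3 mm region. That explanation predicts enhancement in adjacent tissue, however, and the supposed surroundings are flat.

I also consider whether the brightness could arise without manganese. Temperature is controlled, and vehicle animals share the surgery and repeated scanning. A normalization error should shift neighbouring tissue too. Iron in these nuclei shortens transverse relaxation at 11.7 T and may reduce sensitivity, but it should not differ systematically between randomized groups.

I would proceed as planned. With the result described, I am fairly confident that injected manganese reaches both structures and is detectable there the next day. The remaining risk of artefact seems small, and your conclusion appropriately makes no claim about direct projections or the number of synapses crossed.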